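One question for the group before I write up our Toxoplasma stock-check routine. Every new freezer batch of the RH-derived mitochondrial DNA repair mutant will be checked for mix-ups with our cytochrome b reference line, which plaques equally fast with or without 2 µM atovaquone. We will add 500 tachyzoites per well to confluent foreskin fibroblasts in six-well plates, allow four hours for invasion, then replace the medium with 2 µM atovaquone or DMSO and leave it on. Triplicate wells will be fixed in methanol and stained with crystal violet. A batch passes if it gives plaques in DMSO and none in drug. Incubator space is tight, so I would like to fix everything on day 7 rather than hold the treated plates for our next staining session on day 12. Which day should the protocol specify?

The treated wells need only enough time to reveal the reference line. RH-derived parasites typically form clear plaques in about seven days, and this line plaques equally fast with or without atovaquone. The usual reason for holding drug plates longer, that resistant parasites grow slowly under selection, therefore does not apply.

A partial mix-up could be missed if too few parasites were sampled. Three treated wells receive 1,500 tachyzoites, which at an assumed plaquing efficiency of 20% gives 300 potential plaques. A complete swap would be unmistakable, and 1% contamination would give about three plaques and be detected roughly 95% of the time. Rarer contamination could escape, but five more days cannot reveal a parasite that was never plated.

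The repair mutant might itself grow slowly. That would show in the DMSO wells, however, and a batch without plaques there cannot pass. Nor would it delay the reference line in drug. Breakthrough by sensitive parasites is also unlikely within a week, since 2 µM is far above the typical inhibitory concentration of tens of nanomolar, and the four hours before treatment are shorter than a typical division cycle.

Defective mitochondrial DNA repair could raise the frequency of cytochrome b mutations and make an authentic batch look contaminated. To fail even one batch in ten, existing resistant parasites would have to occur at about one in 3,000, far above ordinary spontaneous frequencies. That is not excluded for a mutator, but those parasites would plaque by either day, so waiting would not distinguish them. Mutants arising during treatment would start late from a small, inhibited population. Longer incubation could only give them, or slowly growing sensitive survivors, more opportunity to produce misleading plaques.

The protocol should specify day 7 for both treated and DMSO wells. Confidence in this choice is high, because day 12 adds essentially no sensitivity for the reference line while taking up incubator space.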